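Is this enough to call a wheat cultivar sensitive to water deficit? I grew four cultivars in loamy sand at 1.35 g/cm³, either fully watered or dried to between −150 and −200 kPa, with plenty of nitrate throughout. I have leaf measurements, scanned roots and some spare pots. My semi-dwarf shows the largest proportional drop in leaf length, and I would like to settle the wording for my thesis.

Not yet, because your screen may mostly be ranking responses to mechanical impedance. Despite its light packing, soil like yours can go from around 0.3 to 1 MPa as it dries that far. Well-watered wheat is already stunted at 0.75 MPa, and extra nitrate does not rescue it.

Bring your spare pots to the two treatment water contents and probe them with a penetrometer (2 mm, 30° cone). Then look at the scans. Thicker roots in the dry treatment suggest impedance, since water deficit alone seldom thickens them.

The strongest check is to regrow all four in sand columns standing in nutrient solution, with the water table 30 cm beneath the surface. A 17 kg load on a 14 cm disc gives about 0.75 MPa, against 0.2 MPa under a foam dummy. Similar stressed-to-control leaf length ratios, with your semi-dwarf worst again, would implicate hardening, though only indirectly.

If time is short, write: "This cultivar was sensitive to moderate soil drying, possibly through hardening. Sensitivity to water deficit was not established."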